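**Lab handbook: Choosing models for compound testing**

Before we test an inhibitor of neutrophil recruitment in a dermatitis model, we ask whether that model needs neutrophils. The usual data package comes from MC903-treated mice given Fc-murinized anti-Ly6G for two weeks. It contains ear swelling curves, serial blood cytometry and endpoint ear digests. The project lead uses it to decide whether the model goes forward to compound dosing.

The mouse Fc matters here, because this antibody format can clear neutrophils yet increase monocytes. Those cells might sustain swelling and make us reject a useful model. Evidence is sparse, so check each strain.

1. Include inflamed isotype controls for every antibody, because inflammation itself mobilizes monocytes.
2. Bleed at baseline, a day after each injection and before the next, to catch rebound. Collect ears at termination.
3. Gate live CD45+ CD11b+ cells without Ly6G, since treatment masks it. Neutrophils are Ly6C-intermediate, Siglec-F-negative and, in blood, CD115-negative. Monocytes are CD115-positive in blood and Ly6C-high in ears.
4. Report cells per microliter and per ear, because losing neutrophils inflates all other percentages.
5. Calculate depleted-to-control ratios with confidence intervals. Accept lasting neutrophil loss with monocyte ratios tightly around one, since broad intervals can conceal gains.
6. If monocytes increased, postpone the decision and rerun with rat 1A8. Recount both populations, because it depletes less well and may not spare monocytes. Should it fail, apply these checks to genetically neutropenic mice.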